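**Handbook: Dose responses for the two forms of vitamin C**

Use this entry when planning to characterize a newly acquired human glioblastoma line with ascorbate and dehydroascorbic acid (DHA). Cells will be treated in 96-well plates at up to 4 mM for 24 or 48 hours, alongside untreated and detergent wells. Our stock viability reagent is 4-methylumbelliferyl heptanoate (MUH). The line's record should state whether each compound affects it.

1. Schedule sulforhodamine B (SRB) staining for every DHA plate. At 4 mM and 24 hours, glioblastoma cultures can show up to about half less attached protein with almost no change in MUH. Waiting until 48 hours does not rescue MUH.

2. Rinse with phosphate-buffered saline (PBS), then incubate at 37 °C for an hour in serum-free, phenol-red-free medium containing 100 µg/mL MUH. Read at 460 nm. This comes first because it requires active esterases.

3. Without delay, rinse twice with cold PBS, apply 10% trichloroacetic acid for 30 minutes at 4 °C, and stain with SRB as usual. Both measurements then describe the same wells.

4. Convert each to a percentage of its untreated control so they can be compared, especially at 4 mM. Agreement in the ascorbate wells does not validate the DHA wells, because detecting severe toxicity does not prove that a moderate effect will register.

5. Enter both curves. Call an SRB decrease "less attached protein", since killing, slower growth and detachment all produce it. When that decrease exceeds replicate scatter and MUH is flat, record the line as affected by DHA.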